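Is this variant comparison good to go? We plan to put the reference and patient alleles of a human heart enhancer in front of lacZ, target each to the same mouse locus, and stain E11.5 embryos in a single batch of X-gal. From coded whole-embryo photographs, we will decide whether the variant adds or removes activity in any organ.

"Any organ" assumes that a change would be visible wherever it occurred, including in dark tissue right beside a stained structure. Colour there can be hard to pick out, or hard to assign to its owner. Matching the two groups doesn't help, because a region that is unreadable in both will look the same in both.

For you that region is the liver. E11.5 whole mounts can conceal its staining without looking at all doubtful, probably owing to its blood content and its place directly below the heart. If your variant gains or loses liver activity, you might report no effect, or misread it as a change in the size of the cardiac domain.

Both alleles need sectioning before you call either one liver-negative. After photography, move the fixed embryos from 70% ethanol through 80%, 95% and three changes of 100%, followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, at 20 minutes a bath. Xylene can dissolve the X-gal product, so keep it out of embedding, and preferably out of dewaxing and mounting too. Examine 5 µm sections through heart and liver without counterstain, alongside a nontransgenic embryo. Accept liver staining when it is inside cells on at least two sections, and claim a difference only when two independent embryos agree for each allele.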